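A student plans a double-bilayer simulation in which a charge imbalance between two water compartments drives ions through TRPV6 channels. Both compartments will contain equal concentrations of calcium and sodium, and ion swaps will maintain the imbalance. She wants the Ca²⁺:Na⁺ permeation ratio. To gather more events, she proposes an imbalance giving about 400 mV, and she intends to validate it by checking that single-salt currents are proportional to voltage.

What could the large imbalance hide?

It could hide a calcium preference. TRPV simulations lose selectivity at high voltage, and modeled CaV1 slips from tens to one at 100 mV to roughly equal crossings at 200 mV.

Would linear single-salt currents reassure her?

No. They do not test competition between the ions.

What should she run?

She should add long mixed-salt runs with the imbalance reduced to give at most 100 mV, then compare both ratios with confidence intervals. Unless they match closely and precisely, she should use the lower voltage.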